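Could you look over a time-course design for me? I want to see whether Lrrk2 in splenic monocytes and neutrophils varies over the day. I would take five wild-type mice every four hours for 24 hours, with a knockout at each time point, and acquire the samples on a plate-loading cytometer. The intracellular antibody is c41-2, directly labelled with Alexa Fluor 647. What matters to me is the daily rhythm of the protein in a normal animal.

As designed, this risks spending thirty mice on a time course of background. The clone recognizes the mouse protein, yet wild-type splenocytes carry so little Lrrk2 that the stain reads the same as in knockouts. A flat curve would tell you nothing about rhythm.

Start with one plate containing an antibody titration on cells from three wild types and three knockouts. Add spleen cells from a WT-Lrrk2 BAC mouse, which overexpresses Lrrk2, and examine the live CD45-positive, CD11b-positive gate. If nothing separates, the staining needs work. If the BAC cells alone separate, as I expect, drop flow for the wild types.

You could run the whole series in BAC mice, taking each population's median and subtracting its counterpart in knockouts handled in parallel. That would be an overexpression time course, however, and it need not follow the normal one.

You want native levels, so use spare pilot cells to try an N241/34 immunoblot, which works on cultured wild-type macrophages. If your sorted populations show a band absent from knockouts, collect the time course as lysates.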